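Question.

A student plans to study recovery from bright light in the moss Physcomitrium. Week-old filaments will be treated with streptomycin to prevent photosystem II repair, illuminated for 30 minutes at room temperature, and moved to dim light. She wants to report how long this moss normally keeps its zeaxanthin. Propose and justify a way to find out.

Model answer. A normal property is to be inferred from inhibited cells. This is unsafe when the inhibited process has close ties to the measured one, because the treatment may change both. Bafilomycin illustrates the danger: given to reveal proteins arriving in lysosomes, it can, over long treatments, leave a Golgi protein piled up in the Golgi, probably by stalling its exit, so that traffic is understated.

Here repair and zeaxanthin removal take place in the same chloroplast. If the drug hinders removal, she will overestimate the pigment's normal lifetime.

In leaves, streptomycin does slow zeaxanthin epoxidation, apparently indirectly and perhaps through blocked repair. It does so after mild stress with Fv/Fm unchanged relative to controls, so neither fluorescence nor the epoxidase's nuclear origin excludes it. In moss this is a suspicion to test.

She should run drug-free filaments alongside, freezing both sets before exposure, immediately afterwards and across at least four hours of dim light. HPLC then gives the de-epoxidation state. A similar peak with a slower decline would indicate reduced epoxidation. The lifetime she reports should come from the drug-free set.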